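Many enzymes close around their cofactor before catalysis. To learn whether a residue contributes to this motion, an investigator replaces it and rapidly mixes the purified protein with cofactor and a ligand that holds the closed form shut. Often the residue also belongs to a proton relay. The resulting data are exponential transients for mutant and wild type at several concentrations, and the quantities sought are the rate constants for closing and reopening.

The essential precaution is to use chemically different trapping ligands. With cofactor A, trap L and closed enzyme F, the pathway is:

E + A ⇌ EA ⇌ FA ⇌ FAL ⇌ FAX + H⁺

Raising [L] accelerates binding but leaves the final, first-order step untouched. If the mutation makes that step limiting, the saturated rate understates closure. Fit quality gives no warning, because a slow step on either side of trap binding can describe one data set equally well.

1. Select traps that behave differently once bound. For alcohol dehydrogenase, pyrazole deprotonates and forms an adduct, trifluoroethanol only deprotonates, and caprate arrives ionized.

2. Monitor closure by tryptophan quenching, exciting at 295 nm and collecting at 320–340 nm.

3. Load enzyme in one syringe and cofactor plus trap in the other. Vary both ligands, for mutant and wild type alike.

4. Fit k_obs = k_lim[A][L]/(K_ia·K_L + K_A[L] + K_L[A] + [A][L]). Omit the K_ia term if it is undetermined, and use a hyperbola if [L] has no effect.

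5. Compare k_lim and k_lim/K_A between proteins, trap by trap. Steps preceding trap binding have the same constants throughout, so a large defect confined to one trap points to its chemistry.

6. Follow proton release at 559 nm with 10 µM phenol red in nearly unbuffered sodium sulfate under nitrogen. A slow, trap-specific rate that matches this signal and increases with pH indicates deprotonation of the ternary complex.

7. Globally fit the fastest trap's progress curves by numerical integration, assigning each enzyme species a fluorescence factor. Take closing and reopening constants from this fit, and check the implied dissociation constants against steady-state values.

The supporting evidence is narrow, and the estimates depend on the model. Traps are assumed to bind after closure, and even the fastest may be partly limiting. Where different traps agree, the single-trap assay suffices.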